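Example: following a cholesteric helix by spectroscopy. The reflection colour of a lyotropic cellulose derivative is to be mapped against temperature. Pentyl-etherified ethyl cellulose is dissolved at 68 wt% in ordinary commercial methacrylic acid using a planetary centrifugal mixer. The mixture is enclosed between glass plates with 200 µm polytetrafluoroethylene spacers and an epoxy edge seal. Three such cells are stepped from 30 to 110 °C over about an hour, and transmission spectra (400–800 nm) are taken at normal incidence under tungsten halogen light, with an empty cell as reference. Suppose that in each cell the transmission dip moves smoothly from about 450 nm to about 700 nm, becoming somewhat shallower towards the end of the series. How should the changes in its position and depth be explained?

At normal incidence, the dip wavelength equals the mean refractive index multiplied by the helical pitch. Heating changes the index by only a few per cent, far too little to explain a 56% shift.

The error that three matching cells and an empty reference could all miss is irreversible change during heating. Solvent loss should be small in sealed cells about 50 °C below the acid's boiling point, and concentrating the polymer would normally shift the dip towards blue. Methacrylic acid can polymerise, but the commercial material contains inhibitor, no initiator is added, the lamp supplies little ultraviolet, and the hottest steps are brief. Substantial polymerisation or degradation would more probably arrest the shift or cloud the sample than tune it smoothly. A spectrum after cooling and equilibration would check this.

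The shift is therefore best explained by thermal untwisting of the helix. With an index near 1.5, the pitch grows from roughly 300 to 470 nm. The modest shallowing is consistent with lower orientational order and birefringence on warming, together with fewer turns across the fixed gap (roughly 430 instead of 670) and perhaps slightly poorer alignment. It need not imply chemical damage.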